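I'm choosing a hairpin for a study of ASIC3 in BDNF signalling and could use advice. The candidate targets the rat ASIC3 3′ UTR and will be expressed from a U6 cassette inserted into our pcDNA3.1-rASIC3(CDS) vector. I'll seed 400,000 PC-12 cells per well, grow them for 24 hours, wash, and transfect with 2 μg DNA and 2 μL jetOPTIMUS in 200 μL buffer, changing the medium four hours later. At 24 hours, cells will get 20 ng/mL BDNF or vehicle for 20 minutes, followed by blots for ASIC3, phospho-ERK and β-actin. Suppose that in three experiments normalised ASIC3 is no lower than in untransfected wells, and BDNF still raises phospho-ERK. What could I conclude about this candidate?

Let's draw the two ASIC3 messages in a transfected cell. The endogenous one carries the rat 3′ UTR, so our hairpin can target it. The plasmid one carries the coding sequence followed by vector sequence, so it escapes, and it is driven by a strong CMV promoter. Every cell receiving the hairpin therefore also receives a resistant source of ASIC3. We have effectively built a rescue construct, and our blot adds the two proteins together.

How much expression would hide knockdown? If, for illustration, we transfect 30% of cells and remove 80% of their endogenous ASIC3, we lose only 24% of the total. The plasmid need only make about one normal cell's worth in each transfected cell to replace that, and it could easily make more. At 24 hours, surviving old protein makes the loss smaller still.

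Could the reagent or foreign DNA raise ASIC3 enough to mask silencing? Untransfected wells cannot exclude that, but any such effect is likely to be small beside deliberate overexpression.

The phospho-ERK response doesn't settle anything either. ASIC3 is still present, untransfected cells contribute to the lysate, and BDNF signalling through TrkB need not require ASIC3.

We could conclude neither that the candidate fails nor that ASIC3 is dispensable, because an excellent hairpin would also give unchanged or increased ASIC3 here. We should test it in a vector lacking the ASIC3 coding sequence, against a matched non-targeting hairpin, at 48 to 72 hours with transfected cells enriched. RT-qPCR specific to the native 3′ UTR could reveal knockdown with the present plasmid, which is worth keeping as our rescue control.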